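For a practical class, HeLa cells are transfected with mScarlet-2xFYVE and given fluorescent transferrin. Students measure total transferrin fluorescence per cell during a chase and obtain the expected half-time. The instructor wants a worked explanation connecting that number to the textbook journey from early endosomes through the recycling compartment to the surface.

Let E be transferrin in early endosomes and R that in the recycling compartment, with surface return constants a and b. Transfer between them cancels in the sum, giving

d(E + R)/dt = −(aE + bR).

Thus R can be zero with little change in half-time, provided direct exit carries the load. The probe can create this very case. By sequestering PI3P it imitates Vps34 inhibition, cutting supply to R and dispersing Rab11a.

Demonstrating the journey therefore requires measuring R. After 45 minutes of uptake, acquire confocal stacks stained for Rab11a and γ-tubulin. Look for a centrosomal cluster and calculate the background-corrected Manders coefficient:

M = transferrin intensity in Rab11a-positive voxels / total transferrin intensity.

Roughly 0.4 is a guide, but take your baseline from untransfected, tag-only and non-binding double C215S controls. Plot M against probe brightness, since faint cells may also be affected.

HeLa cells show the inhibitor effect, although the probe evidence comes from fibroblasts, so run this check before class. If it fails, teach with probe-free cells stained for EEA1.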